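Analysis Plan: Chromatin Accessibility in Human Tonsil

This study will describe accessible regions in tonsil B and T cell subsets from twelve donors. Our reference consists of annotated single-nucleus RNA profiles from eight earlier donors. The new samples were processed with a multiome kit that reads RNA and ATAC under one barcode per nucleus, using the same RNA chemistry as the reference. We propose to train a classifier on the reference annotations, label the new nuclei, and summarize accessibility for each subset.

We considered whether training on RNA labels could compromise the ATAC assignments. That concern arises when unpaired ATAC cells obtain their identities through a joint embedding. There, adding an RNA classification loss usually brings no benefit and can reduce accuracy, particularly in GLUE. In this study, each nucleus has its own transcriptome. Prediction runs from RNA to RNA, and the barcode carries the result to the chromatin profile, so there is no learned alignment between assays to disturb. We will use the supervised classifier as proposed.

We will normalize both RNA datasets identically and fit multinomial logistic regression on variable genes selected from the reference. Regularization will be chosen by holding out whole reference donors and scoring mean per-type recall. The fitted model will then label every new nucleus that passes RNA quality control, and we will review marker expression within each predicted subset. Doublets and low-confidence calls will be excluded. Finally, we will join labels to ATAC fragments by barcode and aggregate the fragments by donor and subset for peak analysis.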